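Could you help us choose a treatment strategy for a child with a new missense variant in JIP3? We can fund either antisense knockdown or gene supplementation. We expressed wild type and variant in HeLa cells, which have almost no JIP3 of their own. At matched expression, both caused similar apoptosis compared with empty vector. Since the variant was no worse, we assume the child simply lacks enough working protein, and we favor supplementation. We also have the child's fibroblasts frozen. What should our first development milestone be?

Your wild-type protein is killing the cells too, and HeLa cells contain abundant JIP4, a paralog of JIP3. With JIP4 present, added normal JIP3 can be toxic enough to hide a variant's harmful effect entirely. Your result therefore cannot choose between the treatments, and supplementation would leave a toxic protein in place. Make the first milestone a comparison with JIP4 depleted.

1. Blot for JIP4 in your HeLa stock and the fibroblasts.
2. Set up six conditions by crossing control or JIP4 siRNA with empty vector, wild type or variant.
3. Plate at about 70% confluence. The next day, transfect 7.5 nM siRNA with RNAiMAX. Adjust this starting dose so that vector cells, now short of both proteins, stay healthy.
4. After 24 hours, transfect plasmid at 1 µg/mL with Lipofectamine 2000. Leave it overnight and allow 24 hours of recovery.
5. Read viability and caspase activation. Blot parallel wells to verify depletion at harvest and equal JIP3 expression.
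6. Divide each value by its vector control under the same siRNA, and test the construct-by-siRNA interaction across independent experiments. Repeat with a second JIP4 siRNA.

If wild type becomes harmless while the variant keeps killing, you have support for a toxic gain of function, which favors antisense. If both fall to baseline, loss of function remains possible but needs its own functional assay. If both still kill, check the knockdown and titrate expression before deciding anything.

Before committing the money, compare the child's cells with corrected controls and ask whether lowering the variant rescues them. Cells with little JIP4 may show toxicity without any knockdown. This confirmation matters because the evidence for unmasking is limited to a different JIP3 variant in one line, and excess combined activity is only a plausible explanation.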